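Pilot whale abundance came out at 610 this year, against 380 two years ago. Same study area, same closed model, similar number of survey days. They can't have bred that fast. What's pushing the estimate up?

Assuming this is photo-ID, my best bet is fewer recaptures because more groups passed through, violating closure. Check both confidence intervals first, though. With CVs around 20%, this difference could be sampling noise.

1. Transient pods inflate closed estimates. Look for whole groups seen only once and a discovery curve that keeps climbing. Refit both years without those groups as a diagnostic, and consider reporting residents separately.

2. Missed matches turn resightings into new animals. Have a second person recheck this year's additions for changed fins, using identical photo quality and distinctiveness thresholds for both years.

3. The correction for unmarked animals may have shifted. A marked proportion falling from 0.50 to 0.31 would explain the entire jump, so recalculate both from good photos.

4. Similar effort can hide different coverage. Compare tracks and season lengths, then refit using the shared area and dates.

The quickest check is to compare each year's number of identified individuals, proportion resighted and marked proportion. If the estimate of marked animals barely changed, the correction is responsible.

If turnover is evident, try POPAN within each season, allowing for transience, and report the number using the area. Bootstrap by social group, since pilot whales travel together and ordinary intervals will be too narrow.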